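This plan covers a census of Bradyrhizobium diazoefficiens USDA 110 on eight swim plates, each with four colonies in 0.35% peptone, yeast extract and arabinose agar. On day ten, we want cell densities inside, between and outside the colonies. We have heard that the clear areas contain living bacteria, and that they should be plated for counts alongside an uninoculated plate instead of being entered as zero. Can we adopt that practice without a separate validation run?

Yes. The comparison shows whether clear agar contains detectable viable cells, and its controls run with the samples. On these plates, agar 4 mm outside the visible edge carries about 10⁷ CFU/ml. The enclosed centre carries about 10⁸ CFU/ml, alive but suppressed in growth and motility, and the lines between neighbours carry more still. The outer cells most likely swim to where they are found.

Sampling will proceed from about 16 mm out to 8, 4 and 2 mm, followed by the gaps and colonies, with a new tip for each. We will try drop plating first. Each 100 µl sample goes into 900 µl of sterile water for 30 seconds of vortexing, 10 minutes of shaking and another 30 seconds of vortexing. Triplicate 20 µl drops will initially cover total dilutions of 10⁻² to 10⁻⁶, extended to 10⁻⁸ for turbid agar. After five days, we will calculate CFU/ml as colonies per drop ÷ (0.02 ml × total dilution).

Counting will begin with the first batch, accompanied by the uninoculated blank and a spiked sample for recovery.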